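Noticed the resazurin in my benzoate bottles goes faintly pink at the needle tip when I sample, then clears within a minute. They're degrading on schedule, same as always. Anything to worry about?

No, that's normal. A trace of oxygen comes in with the needle, turns the indicator pink locally, and is then scavenged by the medium. Clearing within a minute, with benzoate degrading on schedule, shows that the bottles are coping well.

If you'd like to reduce it, two habits help:

- Flush the syringe and needle a few times with sterile oxygen-free gas just before sampling, since the dead space holds air.
- Use a fine needle, around 23 to 25 gauge, and vary the puncture site so the stopper reseals well.

It would only need attention if the colour spread through a bottle, took progressively longer to clear, or appeared between samplings. In that case, replace the stopper under anoxic gas and top up the reductant. Otherwise, carry on as you are.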